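Anyone blotting HIV envelope protein would naturally assume that antibodies which stain a subunit brightly will also stain the precursor containing it. Yet even a pool of them can leave the probable precursor band invisible, so that cleavage seems more complete than it is. The reason remains unknown.

Neuropathologists may similarly expect a very sensitive metal stain to reveal any mercury or silver in brain tissue. Mass spectrometry often finds these elements in stain-negative cases, probably because it measures every chemical form. The two examples need not share a mechanism to show that sensitivity and breadth are separate properties.

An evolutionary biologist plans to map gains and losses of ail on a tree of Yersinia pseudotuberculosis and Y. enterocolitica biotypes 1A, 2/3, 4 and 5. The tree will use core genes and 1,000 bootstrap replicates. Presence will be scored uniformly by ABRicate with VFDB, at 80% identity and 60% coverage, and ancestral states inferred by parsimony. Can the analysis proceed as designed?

One detector is expected to respond equally across several forms, and wherever it does not, a change of form will be recorded as disappearance. Y. pseudotuberculosis ail is the counterpart of the bright subunit and the stainable metal, while Y. enterocolitica ail risks going unseen. Because such errors follow ancestry, they would draw a convincing gain or loss on a single branch between the species, and erase the real contrast between biotype 1A and the others.

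The scoring must therefore be validated first. This combination of database and cutoffs can return no ail for any Y. enterocolitica carrier, while still recovering Y. pseudotuberculosis ail and other virulence genes, most likely because the reference is too dissimilar. Put a documented carrier from each species through the same search, and treat a species' blanks as missing data if its control fails. Build the presence table from annotated assemblies, aligning candidates to a reference from their own species to separate ail from ompX. Biotypes 2–5 should then be mostly positive and 1A mostly negative.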